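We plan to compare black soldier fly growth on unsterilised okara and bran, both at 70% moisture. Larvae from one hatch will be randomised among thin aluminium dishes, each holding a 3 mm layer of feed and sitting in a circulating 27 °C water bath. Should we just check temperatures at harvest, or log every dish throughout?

**Best answer:** Most people would ask about unequal starting stock, but randomising one hatch covers that.

What catches my eye is one late reading standing for the whole run, which fails when a disturbance can build up and subside unobserved. In bulk boxes, moist feeds heat on different schedules, and can be over 20 °C apart mid-trial yet match at harvest. Those need core readings throughout before nutrition gets the credit.

That requires enough material to trap heat, however. A 3 mm layer on metal in circulating water sheds heat about as fast as it makes it, so you have no insulated core and no hidden peak. Take the simpler option: run the bath as planned, check at harvest, and compare weights using dishes as replicates.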